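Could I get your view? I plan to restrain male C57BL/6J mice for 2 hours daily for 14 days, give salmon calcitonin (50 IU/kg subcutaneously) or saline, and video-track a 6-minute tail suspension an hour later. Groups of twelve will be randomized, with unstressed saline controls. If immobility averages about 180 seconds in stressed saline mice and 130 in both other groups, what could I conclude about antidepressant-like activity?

Let me start with the size of the effect. Restraint raises immobility from about 130 to 180 seconds, so the stress procedure has done its job, and calcitonin removes essentially all of that increase. If the standard deviation is roughly 30 to 40 seconds, a 50-second difference with twelve randomized mice per group should be statistically clear. The saline groups also account for handling and injection.

Tail suspension measures movement, though, so could calcitonin simply be changing how active the mice are? To fake your result, it would have to act as a stimulant an hour after injection, making them struggle more regardless of their stress history. That fits its pharmacology poorly. Salmon calcitonin activates calcitonin and amylin receptors, and at substantial doses like this it suppresses feeding and tends, if anything, to reduce activity and dampen dopamine-driven locomotion. Any malaise or sluggishness from lowered blood calcium would push the same way. Those effects would lengthen immobility and make a benefit harder to see. They would be a real concern if you found no improvement, but they don't explain a 50-second reduction. An open-field measurement would document activity for a paper, though I wouldn't expect it to overturn this reading.

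I would analyse the three groups by one-way ANOVA, with planned comparisons of stressed saline mice against each of the others, and report the differences with confidence intervals. The first comparison establishes the stress effect, and the second establishes the drug effect.

Provided the spread supports those comparisons, you could conclude that salmon calcitonin at 50 IU/kg has antidepressant-like activity in the tail suspension test in chronically restrained male C57BL/6J mice, bringing immobility back to about the unstressed level.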